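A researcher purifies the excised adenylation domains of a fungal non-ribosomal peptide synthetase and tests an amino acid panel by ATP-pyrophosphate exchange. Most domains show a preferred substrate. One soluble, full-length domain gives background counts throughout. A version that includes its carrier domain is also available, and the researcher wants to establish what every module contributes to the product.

**1. Should the last domain be recloned?**

Not yet. Label enters ATP only through reverse adenylation, so an active enzyme that barely reverses can be missed. How often this happens is unknown, and a forward assay is the way to check.

**2. Which experiment comes next?**

Repeat the whole panel with hydroxylamine trapping. Incubate 300 µL containing 10 µM enzyme, 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂, 150 mM hydroxylamine and 75 mM Tris (pH 8) for 16 hours at 30 °C. Add 300 µL of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl, centrifuge, and read at 540 nm. Subtract each substrate's no-enzyme blank and choose the strongest signal clearly above the no-amino-acid control.

**3. How is that choice confirmed?**

Load the phosphopantetheinylated carrier construct using substrate, ATP and magnesium. Its intact mass should rise by the amino acid mass minus 18.01 Da. Some domains attach several residues when substrate is plentiful, hiding that shift, so limit amino acid and ATP to about two equivalents per protein.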